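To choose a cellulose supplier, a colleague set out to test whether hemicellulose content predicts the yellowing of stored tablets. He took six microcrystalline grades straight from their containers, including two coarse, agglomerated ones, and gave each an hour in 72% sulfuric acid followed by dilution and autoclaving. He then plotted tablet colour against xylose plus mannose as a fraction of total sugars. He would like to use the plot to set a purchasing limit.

Remeasure the two coarse grades after ball-milling, drying and four hours of swelling at room temperature before setting any limit. Such powders can retain undissolved cellulose after one hour. Lost glucose shrinks his denominator, making them look richer in hemicellulose and potentially creating or masking a relationship with colour. Matching crystallinities would not exclude this.

He should wet triplicate 5 mg portions with 50 µL of 72% acid, swell them, carefully introduce 1.45 mL of water, and autoclave beside recovery standards at 121 °C for an hour. Centrifuging will expose any pellet. The longer treatment rests on little evidence, so he also needs one-hour tubes and a readily hydrolysed reference. Xylose and mannose are expected to stay about level as glucose climbs, whereas a xylose drop would warn of degradation.

He should then redraw the plot for all six grades using xylan plus mannan per weighed dry mass, corrected for standard recovery and with anhydro factors of 0.88 and 0.90 respectively. Each point needs its total recovery beside it, since several percent may stay unexplained.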